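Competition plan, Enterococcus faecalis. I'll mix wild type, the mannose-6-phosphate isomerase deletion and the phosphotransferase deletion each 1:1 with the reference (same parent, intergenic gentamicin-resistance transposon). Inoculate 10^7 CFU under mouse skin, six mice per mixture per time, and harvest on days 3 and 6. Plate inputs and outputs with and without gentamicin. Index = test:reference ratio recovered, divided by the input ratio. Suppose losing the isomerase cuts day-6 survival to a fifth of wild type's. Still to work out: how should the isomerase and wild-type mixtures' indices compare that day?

The isomerase mixture's day-6 index should be about a fifth of the wild-type mixture's. If the reference is as fit as wild type, that means roughly 0.2 versus 1.

Gentamicin plates count the reference, and subtracting that from the total gives the test strain. Dividing by the input ratio corrects for imperfect mixing, leaving test survival relative to reference survival.

Could the transposon carry a fitness cost despite being intergenic? It could, but both mixtures use the same reference, so any cost multiplies both indices equally. If the reference survived half as well as wild type, the indices would be 0.4 and 2, still fivefold apart. Rescue of the mutant by its neighbours is also unlikely, since the isomerase and its phosphorylated substrates stay inside the cell.

With a neutral marker, I expect about 83% of recovered colonies to be resistant in the isomerase mixture and 50% in the wild-type mixture. Individual mice will scatter around those values, with an underlying fivefold difference in index.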